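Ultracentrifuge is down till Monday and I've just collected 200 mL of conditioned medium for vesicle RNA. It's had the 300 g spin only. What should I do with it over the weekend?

Clear it today, then freeze it at -80°C. Spin at 2,000 g for 15 to 20 minutes at 4°C first, because remaining cells and debris will break up on freezing and contaminate your vesicle RNA. If your protocol includes a 10,000 g spin for 30 minutes, do that now too, saving the pellet if you want large vesicles.

Transfer the supernatant to 50 mL polypropylene tubes, no more than 40 mL each, and freeze them upright. Don't add RNAlater or lysis reagent, since you need intact vesicles to pellet. Once you know the ultracentrifuge is working, thaw at 4°C overnight or in cool water that morning, mix gently, and repeat the 2,000 g spin to remove any precipitate.

If Monday is certain, keeping the cleared medium sterile at 4°C for two or three days is also reasonable, and preferable if you need vesicles for functional assays too. For RNA alone I'd freeze, since one thaw usually costs little and repairs can slip. Avoid -20°C, and give any samples you'll compare the same storage.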